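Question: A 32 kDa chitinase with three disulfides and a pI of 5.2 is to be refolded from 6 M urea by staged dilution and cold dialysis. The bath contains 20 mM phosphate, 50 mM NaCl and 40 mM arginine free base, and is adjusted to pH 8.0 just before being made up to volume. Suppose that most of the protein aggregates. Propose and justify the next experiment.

Model answer: The procedure introduces a protective agent and then returns the mixture to a preset value. An agent may owe some of its protection to the way it alters its environment. If so, enforcing the preset value removes protection although the agent's concentration is unchanged.

At 40 mM, arginine free base raises this buffer to approximately pH 10–10.5. An acidic protein would carry more negative charge there, and its thiols would exchange more readily, both of which plausibly favour folding over aggregation. Failure at pH 8 might therefore be wrongly blamed on arginine or on dialysis. Support comes from one enzyme and establishes no pH threshold.

The next experiment should test whether titration is removing the benefit. Set the phosphate and salt to pH 8.0, add the same amount of arginine afterwards, and record the pH at dialysis temperature without correcting it. Titrate two portions to pH 9 and 8. Using fresh urea and at most 0.5 mg/mL protein, dialyse one small bag per cold bath for about 16 hours, then for 6–12 hours in fresh buffer. Compare turbidity, soluble protein and activity at a common assay pH. Since soluble protein may be misfolded, select the condition for the main batch by total activity.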